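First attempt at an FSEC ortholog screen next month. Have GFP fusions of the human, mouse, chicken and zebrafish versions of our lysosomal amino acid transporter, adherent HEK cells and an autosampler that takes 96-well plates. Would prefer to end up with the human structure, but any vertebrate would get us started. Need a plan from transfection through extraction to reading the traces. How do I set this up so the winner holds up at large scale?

Transfect duplicate six-well cultures at 70 to 80% confluence with 2 µg DNA and 6 µg PEI per well, including an untransfected control. Harvest at 48 hours and split each pellet between 1% DDM and 1% LMNG, both with 0.1% CHS, in 200 µL buffered saline with protease inhibitors. Rotate for an hour at 4 °C, ultracentrifuge, and inject 50 µL onto a Superose 6 Increase in 0.03% DDM at pH 7.5, since acid quenches GFP.

Favor a symmetric peak with little void over sheer height. Late free GFP suggests clipping, so check that the tag faces the cytosol. Then heat aliquots for ten minutes at 35 to 60 °C and rerun, since stability predicts survival during purification.

Purify the best two from 200 mL of your production system before committing. Choose human if it's close, and if it lags, try mutating its lysosomal sorting motifs.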